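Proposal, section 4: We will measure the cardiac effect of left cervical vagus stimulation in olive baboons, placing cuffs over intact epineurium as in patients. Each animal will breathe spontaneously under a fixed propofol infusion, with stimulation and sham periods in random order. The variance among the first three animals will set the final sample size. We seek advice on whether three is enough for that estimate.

Anesthetic drift is the obvious objection, but randomising stimulation against sham deals with it.

My concern is that the calculation assumes one operation delivers one treatment. When a procedure is moved to a new species, a device may enclose only its target in some individuals and a neighbour as well in others. The resulting spread looks like biological noise, and more replicates merely estimate the mixture more precisely.

Here the neighbour is the sympathetic trunk. In rhesus macaques it usually runs against the vagus, is sometimes fused with it, and can be cuffed along with it. Limited evidence shows that this can turn cardiac slowing into acceleration. For baboons this is only a suspicion, but such cases would inflate your variance and pull the mean toward zero or beyond. You could operate on extra animals and still miss the vagal effect.

Settle placement before estimating numbers. In each pilot animal, trace the trunk under magnification beside about 3 cm of vagus and record their relationship. Dissect it away, delicately opening any shared epineurium while sparing fascicles, and confirm that no coil includes it.

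Then apply 30-second trains at 30 Hz, increasing from 0.2 mA. The rhesus pattern is a respiratory fall exceeding 20% with little cardiac change, and the pilot should show whether baboons match it. Investigate any tachycardia as possible sympathetic capture, reseat and retest, and calculate the sample size only from verified placements.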